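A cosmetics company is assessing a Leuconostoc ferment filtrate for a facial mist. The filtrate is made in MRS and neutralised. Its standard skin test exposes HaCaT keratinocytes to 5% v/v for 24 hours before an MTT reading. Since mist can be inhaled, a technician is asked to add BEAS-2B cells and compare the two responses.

1. Can the skin dose be reused?

It cannot be assumed suitable. Roughly 3% MRS alone can halve BEAS-2B readings, while H69 cholangiocytes withstand about tenfold more.

2. Would a 5% broth control settle matters?

No. Once broth causes most of the damage, the corrected ratio becomes unreliable.

3. What should the technician do?

Since tolerance data are scant, she should titrate pH-matched broth on both lines, halving from 4% to 0.0625%. She should compare filtrate-to-broth viability ratios only where broth leaves both about 90% viable, perhaps below 1%.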